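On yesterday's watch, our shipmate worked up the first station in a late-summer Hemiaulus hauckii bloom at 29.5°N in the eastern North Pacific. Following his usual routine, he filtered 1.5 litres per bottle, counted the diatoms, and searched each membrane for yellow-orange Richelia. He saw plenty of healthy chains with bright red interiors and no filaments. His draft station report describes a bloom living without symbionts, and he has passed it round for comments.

Richelia in these blooms can fluoresce the same red as chloroplasts, leaving it invisible on membranes even when virtually every diatom contains it. His filters therefore cannot establish absence.

He should net fresh chains gently, count the living cells on a glass slide, and squash them just enough to spread their contents. Under red-passing epifluorescence, any filament with a terminal heterocyst counts, regardless of colour. Total heterocysts divided by readable hosts, multiplied by his existing hosts per litre, gives heterocysts per litre. The report should wait for that figure.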